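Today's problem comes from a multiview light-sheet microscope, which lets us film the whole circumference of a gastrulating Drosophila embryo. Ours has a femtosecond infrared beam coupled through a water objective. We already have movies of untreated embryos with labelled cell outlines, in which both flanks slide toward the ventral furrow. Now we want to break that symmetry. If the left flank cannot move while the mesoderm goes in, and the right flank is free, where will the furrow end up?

Most of you would find a crisp plane just inside the cells, fire along the flank, and watch for a few minutes to confirm that nothing moves. But a focus only 2–5 μm below the tissue surface makes a temporary anchor. It resists at first, then detaches, and more normal movement resumes. For a hold that lasts through invagination, focus where the epithelium meets the vitelline membrane. We presume that the laser fuses tissue to that stationary shell, so aiming deeper weakens the bond.

Your quick check would miss this because the flank hardly moves early on anyway. Its ventral journey of roughly 35 μm starts about six minutes after the ventral cells have lost 20% of their apical area.

So here is the procedure. First, fill the back aperture of a 1.1 NA water objective with a 1,030 nm, 50 MHz beam. Set about 200 mW at that aperture and 40 ms per exposure, which is lower in power and longer than you would use for cutting. Different optics need recalibration.

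Second, and this matters most, bring the focus to the apical surface of the left ventrolateral cells, as close to the vitelline membrane as you can.

Third, lay down a row parallel to the anterior–posterior axis. The egg curves, so keep refocusing. Allow 12–20 seconds for 150 μm.

Fourth, film all of invagination and draw a kymograph across the row. If the row holds, the furrow should shift left. If the treated cells start travelling ventrally, it has let go, and you must stop treating it as fixed from that frame onward. Correct the depth before changing anything else.

This rule comes from bench experience, and it gives no holding time for a given depth. Even well-attached tissue can tear away, so check every embryo.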